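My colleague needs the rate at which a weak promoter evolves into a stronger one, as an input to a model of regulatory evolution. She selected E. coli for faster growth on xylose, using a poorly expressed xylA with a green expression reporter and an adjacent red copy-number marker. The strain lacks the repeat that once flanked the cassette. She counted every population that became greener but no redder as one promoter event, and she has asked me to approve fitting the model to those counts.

A fit to these counts could overstate promoter evolution and understate amplification. The red marker contributes nothing to growth, so a duplication that carries xylA without it is still selected. Such duplications need no flanking repeat and can outcompete the few useful substitutions. Even if they occur in a small share of all populations, they could account for most of the class she counted.

I would hold the fit until she has done the following.

1. Pick bright and ancestral-looking colonies from each counted population, limiting unselected growth so that extra copies persist.
2. Measure xylA by qPCR against a distant single-copy locus. At near-100% efficiency, copy number is 2^(−ΔΔCt), where ΔΔCt is the clone's target-minus-reference Ct less the ancestor's.
3. Sequence those clones' promoters and rebuild candidate mutations in the ancestor.
4. Recount using confirmed mutations, leaving unexplained single-copy clones unassigned.

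The model should also allow amplification to compete. If growth saturates at modest expression, extra copies can meet the demand and keep promoter mutations from spreading even when they arise.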